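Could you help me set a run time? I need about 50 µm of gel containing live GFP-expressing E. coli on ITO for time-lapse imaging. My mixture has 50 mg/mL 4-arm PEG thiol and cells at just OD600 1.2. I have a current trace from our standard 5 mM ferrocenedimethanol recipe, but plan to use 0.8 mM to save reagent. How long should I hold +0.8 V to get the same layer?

Go back to 5 mM before choosing a time. Below roughly 2 mM, expect charge to accumulate with little gel, even at your modest cell density. The bacteria probably reduce the oxidized mediator about as fast as you supply it, so matching your old charge will not reproduce your old layer. That mechanism is inferred, and runs beyond two minutes are untested. At 5 mM, a minute should give around 60 µm. Label about 0.1% of the PEG red, measure the rinsed gel by confocal microscopy, and shorten the run as needed.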